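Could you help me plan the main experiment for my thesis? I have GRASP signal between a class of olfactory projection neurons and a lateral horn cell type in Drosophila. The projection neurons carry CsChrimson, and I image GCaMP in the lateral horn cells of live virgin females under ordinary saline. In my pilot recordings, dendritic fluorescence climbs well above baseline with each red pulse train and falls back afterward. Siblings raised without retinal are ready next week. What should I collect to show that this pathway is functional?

Your dendrites already respond to each train in ordinary saline, and that settles the design. When an anatomically supported target stays silent in a live fly, inhibition may be concealing its input, and a bath of picrotoxin and CGP54626 is warranted before drawing conclusions. You have a visible response. Blockers would add spontaneous activity without helping to answer your question, so proceed with the standard drug-free experiment.

1. Continue with virgin females, because sex and mating state can affect responsiveness. Aim for roughly 10-20 flies in each group.

2. Record in carbogenated saline, centering the field on the dendrites where you see GRASP. If you also capture axons, analyze them separately.

3. Fix one stimulus for all animals. Your pilot settings will do, or you can use four 5 s trains of 10 ms red pulses at 40 Hz, spaced 20 s apart.

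4. Interleave the siblings raised without retinal, giving them identical illumination. They will show whether the light itself produces a signal. Flies lacking the CsChrimson driver are another suitable control.

5. Convert each trace to ΔF/F = (F − F0)/F0, where F0 is the mean fluorescence from 10 s to 0.2 s before the train.

6. Integrate from light onset until 1 s after offset, relative to the final prestimulus second. Average the trials so that each female contributes one value.

7. Compare experimental and control females with a Mann-Whitney test, applying Holm correction if you make several comparisons.

If the rise remains locked to the light and exceeds the control signal, you can report that activating these projection neurons excites the lateral horn cells. Describe it as a functional pathway, since this experiment cannot exclude a relay through another neuron.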